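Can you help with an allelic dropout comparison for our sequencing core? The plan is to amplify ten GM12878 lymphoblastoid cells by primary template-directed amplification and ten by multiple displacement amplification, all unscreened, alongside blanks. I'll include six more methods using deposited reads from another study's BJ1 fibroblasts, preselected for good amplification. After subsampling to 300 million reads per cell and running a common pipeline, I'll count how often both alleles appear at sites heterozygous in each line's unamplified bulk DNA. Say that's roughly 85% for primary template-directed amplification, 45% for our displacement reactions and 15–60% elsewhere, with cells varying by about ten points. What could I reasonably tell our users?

On its face, primary template-directed amplification preserves both alleles far more often, failing at about 15% of heterozygous sites against 55% for your displacement reactions.

The borrowed data could distort the ranking, since cell type and handling differ along with chemistry. But those differences would need to cost the best competitor about 25 points, against a cell-to-cell spread of ten. You have matched depth and pipeline and used each line's own heterozygous sites. The fibroblasts were also preselected for good amplification, which favours them over your unscreened cells. And your 40-point advantage over displacement amplification comes from one line in one laboratory, with ten cells per method.

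The ranking at the top holds. Tell users that, at 300 million reads per cell, primary template-directed amplification had the lowest allelic dropout of the methods compared, recovering both alleles at roughly 85% of sites, versus 45% for in-house displacement amplification and 15–60% for six methods in deposited fibroblast data. It is the one to recommend when retaining both alleles matters.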